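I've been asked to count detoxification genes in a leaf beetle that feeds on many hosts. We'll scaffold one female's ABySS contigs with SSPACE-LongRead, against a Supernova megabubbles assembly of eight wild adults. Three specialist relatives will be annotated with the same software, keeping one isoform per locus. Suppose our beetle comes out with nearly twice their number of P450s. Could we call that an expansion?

Splice variants are the obvious worry, but one isoform per locus disposes of those. What bothers me is that I'd be counting copies in something built partly from a file that lists alternative versions of the same place. If those versions get carried across, they become indistinguishable from extra places.

Our megabubbles guide is such a file, since it holds both haplotypes of phased regions, and eight animals probably compound the trouble. In a weevil, this pipeline can falsely duplicate most complete BUSCOs despite clean contigs. I suspect it would here, so doubled P450s might be nothing but alleles. BUSCO on both inputs, the scaffolds and the annotation should show whether duplication enters, and where.

I couldn't claim expansion from that build. I'll ask for a guide from one beetle, exported as pseudohap2, and take a single pseudo-haplotype. It may still hold spare alleles, so I'll check BUSCO duplication, half-depth regions and length against a single-beetle k-mer estimate, then run Purge Haplotigs and recheck if needed. After scaffolding again I'll recount, keeping the extra P450s that read depth supports.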